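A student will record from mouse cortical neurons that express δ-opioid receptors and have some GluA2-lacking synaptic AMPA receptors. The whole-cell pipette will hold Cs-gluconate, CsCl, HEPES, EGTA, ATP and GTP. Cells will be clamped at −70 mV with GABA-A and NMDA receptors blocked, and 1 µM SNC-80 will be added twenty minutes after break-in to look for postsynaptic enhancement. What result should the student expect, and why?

Model answer: The cell will spend twenty minutes open to a vastly larger volume of artificial solution. Small molecules absent from that solution diffuse out. If one normally damps the response, recording alone raises the signal, using up the effect of any treatment that would have undone the damping.

GluA2-lacking receptors are damped by intracellular polyamines, and this pipette supplies none. A reasonable prediction is therefore an early rise, a plateau, and little further response to SNC-80, which could be misread as an absence of postsynaptic modulation. This can occur in juvenile mouse CA1, where δ agonists appear to relieve polyamine block. For cortex it is only a suspicion, and even hippocampal findings vary by laboratory.

The student should include 100 µM spermine, which can matter at −70 mV as well as at positive potentials, and interleave cells lacking it. Recording should begin at break-in, with the mean amplitude at 10–15 minutes divided by that of the first 30 seconds. The drug effect is then measured 10–20 minutes after application. If the suspicion is right, spermine-free cells should show a high ratio and little enhancement, whereas supplemented cells should show a ratio near one and then respond to SNC-80.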